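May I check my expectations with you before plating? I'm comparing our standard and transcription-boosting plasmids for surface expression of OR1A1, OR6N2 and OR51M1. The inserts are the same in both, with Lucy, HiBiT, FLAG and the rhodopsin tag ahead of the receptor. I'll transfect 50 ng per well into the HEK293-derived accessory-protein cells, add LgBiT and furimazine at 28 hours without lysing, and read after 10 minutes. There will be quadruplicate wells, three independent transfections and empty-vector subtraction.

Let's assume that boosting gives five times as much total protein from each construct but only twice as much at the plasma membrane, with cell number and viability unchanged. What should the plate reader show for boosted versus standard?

Your readout depends on which tags LgBiT can reach. It doesn't cross intact membranes, and the receptor's N-terminus faces outward at the cell surface, so receptor held in the ER or Golgi stays dark even though furimazine enters cells.

Leaky cells could expose some of that larger internal pool. As a rough illustration, if a tenth of the standard receptor is at the surface and 1% of the internal pool is accessible, your ratio rises from 2 to about 2.3. Approaching five would require leaked material to dominate the signal, which is unlikely in healthy cultures with reasonable surface expression. The N-terminal tags might also affect odorant responses, but both plasmids encode the same protein and you are measuring its location, so that wouldn't change this comparison.

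You should see about twice the luminescence for boosted versus standard after empty-vector subtraction, for each of the three receptors. Their absolute signals may differ considerably, and any that sits near background will give a noisier ratio. The fivefold increase would appear only in a lytic measurement.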